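In Saccharomyces cerevisiae, the baseline of a ratiometric sensor for labile heme depends on the transcription factor Hap1. The usual choice is the moderate-affinity HS1-M7A, because it sits at about 20-60% occupancy while the high-affinity HS1 is nearly saturated. Those baselines belong to S288C derivatives such as BY4741, whose HAP1 allele is defective. With functional Hap1, cytosolic M7A is often below 10% occupied, leaving little room to report a fall in heme. It sometimes reaches 40%, however, so genotype alone cannot choose your sensor.

Repairing HAP1 in S288C lowers cytosolic M7A occupancy by roughly 30 percentage points, and also lowers occupancy in the nucleus and mitochondria. In W303, which has functional Hap1, expect M7A below 5% and HS1 near 70%, though these figures rest on little evidence. Low occupancy does not by itself mean heme deficiency: Hap1-defective S288C cells have fuller sensors but about a quarter less total heme.

The higher occupancy in S288C comes from the loss of Hap1's transcriptional activity. One possible link is that the accompanying fall in cytosolic catalase lets peroxide mobilize heme. Other changes in protein expression or metabolism could be responsible instead.

Establish your strain's HAP1 genotype before borrowing a baseline, and match it between strains that you compare. Then read both sensors in untreated cells, repeating on another day because baselines vary.

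For the empty reference, 14-16 hours of growth in 500 μM succinylacetone works. For the full cytosolic reference, incubate cells for 30 minutes at 30 °C with 100 μg/ml digitonin, 1 mM ascorbate and 50 μM hemin, then wash. Don't substitute untreated HS1 in a functional-Hap1 strain, where it need not be saturated. With R as the eGFP/mKATE2 ratio, occupancy is (R − R_empty)/(R_full − R_empty). Report occupancy, since converting it to concentration requires assumptions about affinity and heme oxidation state. Measure total heme separately.

These patterns hold in exponential growth on synthetic glucose medium. They aren't established for other functional-HAP1 backgrounds, respiring cultures or stationary phase, so run the same check there too.

Choose from your own baselines. If M7A sits clear of both limits by more than replicate noise, keep it for changes in either direction. If both sensors look empty, check the calibration and total heme. If M7A is at its floor and HS1 is well loaded, that is normal with functional Hap1, and M7A still serves for increases. For decreases, try HS1 first. Its advantage is inferred from its baseline, so confirm that it responds to partial depletion with lower succinylacetone doses before committing to it.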